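Labels earn the name "specific" in a limited survey, and elsewhere they may pick up cells that the survey never included. The genetic driver Atoh1-CreERT2 marks touch-sensing Merkel cells in mouse skin, but in the mouth it can label mostly other cells. These also respond to pressure, so their signals get credited to Merkel cells. Staining for keratin 8, an independent identifier, exposes the mistake.

**Exercise**

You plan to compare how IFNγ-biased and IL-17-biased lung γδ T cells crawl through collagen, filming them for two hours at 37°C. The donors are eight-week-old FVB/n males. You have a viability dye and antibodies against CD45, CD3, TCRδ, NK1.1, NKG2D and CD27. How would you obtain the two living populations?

**Solution**

Cytokine staining requires fixation, so a surface label must supply each cell's identity. Before choosing one, ask where its meaning was established, since it may belong to other cells in your material.

The familiar choice, NK1.1, corresponds to the driver, C57BL/6J mice to skin, and FVB/n mice to the mouth. The unintended cells are the abundant, IL-17-biased Vγ6⁺ subset. They would probably dominate an NK1.1⁺ sort, and you would obtain good films filed under the wrong name.

Analogy alone could not tell you that the association actually reverses: NK1.1 favours CD27⁺, IFNγ-biased cells in C57BL/6J, and CD27⁻ cells in FVB/n. NKG2D is no help, being higher on CD27⁻ cells in both.

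Pool lungs, expecting about 5,000 γδ cells from each. Gate live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, and set the CD27 threshold with a fluorescence-minus-one control. Film the CD27⁺ minority as IFNγ-biased and the CD27⁻ cells as IL-17-biased, disregarding NK1.1 in both.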